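Why might two proteins that work together emerge separately from a gel filtration column? If opposite charges hold them together, even a modest amount of salt weakens the attraction while the column dilutes them and draws them apart. They then look like proteins that never bind. More generally, a preparative step can remove the very property under examination.

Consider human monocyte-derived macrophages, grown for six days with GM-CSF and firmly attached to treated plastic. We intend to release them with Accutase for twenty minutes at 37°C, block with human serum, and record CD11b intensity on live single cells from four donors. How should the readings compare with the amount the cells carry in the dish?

Here too, a disruptive step stands between the native state and its measurement. Whatever is exposed or weakly held is liable to go first, leaving an underestimate. Digestion corresponds to the column run, and surface CD11b to the fragile partnership, so we should suspect low readings that could be mistaken for low expression. The mechanisms differ, however, and adjusting the salt is no remedy for an enzyme.

In mouse GM-CSF macrophages, Accutase treatment that includes ten minutes at 37°C reduces CD11b staining, probably through cleavage. Ten minutes wholly at room temperature preserves it. Whether human cells behave alike needs testing. Start with ten minutes at room temperature, collect the released cells in cold serum-containing medium, and gently scrape off the remainder. Harvest a matched dish by scraping after 15 minutes in EDTA on ice, and divide the Accutase intensity by the EDTA intensity in matched live gates. If the ratio falls below one by more than replicate variation, shorten the digestion or use EDTA.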